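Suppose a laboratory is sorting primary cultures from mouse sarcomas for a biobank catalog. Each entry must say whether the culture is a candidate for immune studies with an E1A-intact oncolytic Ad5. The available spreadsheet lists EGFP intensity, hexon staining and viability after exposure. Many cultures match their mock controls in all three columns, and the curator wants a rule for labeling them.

These measurements arise downstream of a shared beginning. The virus enters, reaches the nucleus and expresses E1A. Detectable reporter, hexon and killing each have further requirements that mouse cells may not meet.

Let e be the fraction of cells reaching early expression, and q the fraction of those producing a given downstream signal. The observed fraction is approximately e × q. A zero can therefore mean either failed entry or a later stall. Raising the dose cannot distinguish them if q stays near zero.

Stalled cells can still increase MHC I and CD80 and form tumors that respond to therapy, so the catalog needs evidence about e itself.

The rule follows. Blot for E1A at 24 and 48 hours across 0, 10, 100 and 1,000 PFU per cell. Label a culture a candidate whenever E1A exceeds an immediately washed control. Reject it only when the highest dose is negative and permissive human cells are positive.

Biological support remains limited, so verify surface changes without EGFP gating and efficacy in immunocompetent mice.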